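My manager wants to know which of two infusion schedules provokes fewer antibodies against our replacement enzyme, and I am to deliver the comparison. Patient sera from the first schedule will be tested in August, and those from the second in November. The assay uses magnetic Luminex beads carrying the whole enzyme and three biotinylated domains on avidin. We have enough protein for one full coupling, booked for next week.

Ordinarily I would keep the batch in the cold room and scale each plate to a control, but that assumes all four antigens age alike. Over three months at 4°C, some could gain signal while others lose it, with the biotinylated domains most at risk. Since schedule and testing month coincide, I could recommend a schedule merely because the beads had changed.

Instead, I will divide each region into one-run vials directly after blocking and freeze them at −80°C, away from light. Our standard bead buffer will do, and 60,000 beads per vial covers a plate. Both groups will then be measured on beads thawed exactly once.

Support for this comes from short-term work on viral proteins, so I need to verify it for an enzyme. I will leave one set refrigerated and titrate positive serum in triplicate on both versions the next day, looking for coinciding curves and variation below about 10%. If a domain fails, I must order more for fresh couplings. Freshly thawed controls on every plate must also hold level through November before I recommend either schedule.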